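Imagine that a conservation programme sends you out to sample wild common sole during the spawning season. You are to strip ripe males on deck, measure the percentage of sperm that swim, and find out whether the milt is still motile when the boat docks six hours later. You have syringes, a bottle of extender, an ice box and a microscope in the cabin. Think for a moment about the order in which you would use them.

Many of you will have picked up the syringe first and left the bottle in the cabin. Consider what that order does in cultured Senegalese sole. Milt that sits undiluted for just a few minutes has lower motility than milt drawn straight into extender, and fewer of those samples have anything swimming after cold storage.

Why should minutes matter? Marine fish sperm typically lie still until a rise in osmolality starts them, and then they swim only briefly. Urine stripped with the milt probably triggers that swim too early, whereas extender dilutes and buffers it and keeps the cells quiet.

For wild fish of another species, the benefit is an open question, but this is a sensible place to begin and takes no extra equipment. So open the bottle first. Borrow the Senegalese sole recipe, with 200 µl of modified Leibovitz in a 1 ml syringe, and draw 50 µl of milt right into it. Put it in the ice box, aim to score it within half an hour, and score it again at the dock.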